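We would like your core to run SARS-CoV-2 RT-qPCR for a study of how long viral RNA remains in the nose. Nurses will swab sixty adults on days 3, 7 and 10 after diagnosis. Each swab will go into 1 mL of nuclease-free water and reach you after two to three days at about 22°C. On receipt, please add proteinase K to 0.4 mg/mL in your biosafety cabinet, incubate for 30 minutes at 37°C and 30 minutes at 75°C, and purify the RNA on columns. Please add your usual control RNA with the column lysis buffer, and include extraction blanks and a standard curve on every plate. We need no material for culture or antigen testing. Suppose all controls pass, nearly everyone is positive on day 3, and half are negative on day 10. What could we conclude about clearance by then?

A negative on day 10 would tell us that little amplifiable RNA reached the column. Passing control RNA would argue against failed purification or PCR inhibition, the standard curve would confirm assay sensitivity, and clean blanks would make contamination unlikely. Swabbing varies, but having nurses collect throughout gives little reason to expect poorer sampling at the last visit.

Our control enters only with the lysis buffer, though, after your sample has spent days in water and an hour being warmed. The water stops being nuclease-free as soon as a nasal swab goes in. RNA inside intact virions may survive reasonably well, but water ruptures cells and exposes their contents to nasal RNases, with nothing present to inhibit them. Proteinase K on receipt cannot undo that damage. Without a denaturant, it may also leave some RNase active as heating opens the remaining particles. The control RNA escapes all of this, so it could be recovered perfectly from a sample that had lost most of its viral RNA.

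Do the day 3 positives show that the loss is tolerable? Early loads are often so high that a hundredfold loss, about seven cycles, would still leave a clear positive. A sample that should read at cycle 22 would read near 29, whereas a late sample that should read at 34 would disappear. Late RNA may also be less often packaged in intact virions. Degradation could therefore produce just the pattern you describe, making clearance look earlier than it is.

I cannot say how much would be lost, and some of those people may truly have cleared. You could conclude that about half still carried RNA on day 10, as a minimum, but I would not trust the claim that the others had none.

Before enrollment, switch to collecting into a validated guanidine-based stabilizing medium, which we would extract directly, and check it with weak positive nasal samples held for three days at 22°C. Your late negatives would then say something about the nose.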